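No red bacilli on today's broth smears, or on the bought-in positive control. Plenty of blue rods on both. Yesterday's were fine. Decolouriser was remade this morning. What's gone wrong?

The new decolouriser is much the likeliest cause, probably because it is too strong or was made with the wrong acid or solvent. Blue rods on the bought-in control mean the cells stayed on the slide but lost, or never took up, the fuchsin. Today's run is invalid, so don't record any of those smears as negative.

Set that bottle aside and check the stock labels and arithmetic against your SOP. Standard ZN acid alcohol is 3%, made by slowly adding 30 mL of concentrated hydrochloric acid to 970 mL of 95% ethanol. The usual alternative is 20 to 25% sulphuric acid in water, while modified stains for weakly acid-fast organisms use only about 1%. Look for a tenfold slip, confusion between those recipes, or concentrated acid used in place of a diluted stock. Rapid growers are particularly easy to strip.

Remake it, ideally with someone checking, then stain two control slides together, using this morning's batch on one and the replacement on the other. Yesterday's batch or a commercial bottle is an even better comparison if you have one. Time the decolourisation equally and rinse promptly. If only this morning's batch gives blue rods, you have your answer.

If both come out blue, look at the carbol fuchsin step. Check that the right bottle was used, since the dilute Gram counterstain won't do, and that the slides were heated to steaming and kept covered with stain for at least five minutes. A cold method needs the stronger Kinyoun formulation. If that all looks right, repeat with a fresh set of commercial reagents.

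Once the control is properly red, stain fresh smears from today's broths, and keep the cultures until you have read them. If rods in those remain blue beside a good control, do a Gram stain and a blood agar subculture to look for contamination. In future, pass each new batch on a control slide before the old one runs out.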